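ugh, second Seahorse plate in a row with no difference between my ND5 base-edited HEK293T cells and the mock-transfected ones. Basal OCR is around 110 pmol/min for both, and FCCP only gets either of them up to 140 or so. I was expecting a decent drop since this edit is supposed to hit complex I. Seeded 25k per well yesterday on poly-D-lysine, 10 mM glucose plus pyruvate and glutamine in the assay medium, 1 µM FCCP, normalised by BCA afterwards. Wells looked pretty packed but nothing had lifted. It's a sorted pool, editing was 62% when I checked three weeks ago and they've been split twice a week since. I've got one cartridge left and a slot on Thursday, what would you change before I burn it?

I'd recheck the editing before using that cartridge. At 62%, the remaining wild-type mtDNA may well be enough to sustain respiration, and the level may have fallen over three weeks. Your FCCP response is also weak, only about 1.3 times basal even in the mocks, so you could be missing a defect that only shows at maximal demand.

1. Sequence the current pool now, and save a pellet on seeding day. If editing has dropped substantially, or you can't get the result in time, I'd move the slot.
2. Seed fewer cells. Assuming a 96-well plate, try 12,000 and 18,000 per well, aiming for an even 80 to 90% confluence. Leave the plate at room temperature for an hour before incubating to reduce edge effects.
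3. Titrate fresh FCCP on the same plate, since too little and too much both flatten the peak. Put 1.5 µM oligomycin in port A, FCCP in B and C, and 0.5 µM each of rotenone and antimycin A in D. Give half the wells cumulative FCCP doses of 0.25 and 0.5 µM, and the rest 1 and 2 µM. Two lines at two densities still leaves about ten wells per condition.
4. Keep your substrates, check that the medium is pH 7.4 at 37 °C, and compare each line's best maximal rate after subtracting non-mitochondrial OCR. Look at ECAR too, as compensation can show there first.

If the mocks reach roughly twice basal and the edited cells match them, believe that this pool has little defect in intact cells. If the mocks stay flat at every dose, suspect the FCCP stock or cell health, including mycoplasma.

Either way, start single-cell clones or re-edit now, with uridine at 50 µg/ml plus pyruvate so that highly edited cells aren't lost. Aim for clones above 80 to 90%, keep low-edit siblings as controls, and freeze them early. Growth in galactose versus glucose will tell you cheaply which ones deserve the next cartridge.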